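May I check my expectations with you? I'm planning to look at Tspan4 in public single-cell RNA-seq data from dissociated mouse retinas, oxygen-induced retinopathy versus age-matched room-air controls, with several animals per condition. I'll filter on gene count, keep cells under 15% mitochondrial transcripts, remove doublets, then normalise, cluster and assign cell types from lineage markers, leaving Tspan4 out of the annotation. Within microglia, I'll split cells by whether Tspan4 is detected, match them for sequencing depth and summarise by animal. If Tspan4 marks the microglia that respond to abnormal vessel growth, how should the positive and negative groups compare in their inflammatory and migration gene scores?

The Tspan4-positive microglia should score higher for both inflammation and migration, most clearly in the retinopathy animals, where I'd also expect them to make up a larger share of microglia.

I do wonder about dissociation, since warm digestion can induce Fos, Jun and some chemokines in microglia. But your positive and negative cells from each animal went through the same digest, as the room-air retinas presumably did. To mimic the whole pattern, handling would have to switch on Tspan4 and both programmes in the same cells, preferentially in diseased retinas. Tspan4 isn't a typical immediate-early gene, so that wouldn't change my prediction.

Depth matching stops the positive group from merely being the better-sequenced cells, and leaving Tspan4 out of annotation avoids circularity. Some expressing cells will land in the negative group through dropout, which narrows the gap, so expect overlapping distributions. Compare the groups as pairs within each animal, and look for a consistent upward shift in both scores.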